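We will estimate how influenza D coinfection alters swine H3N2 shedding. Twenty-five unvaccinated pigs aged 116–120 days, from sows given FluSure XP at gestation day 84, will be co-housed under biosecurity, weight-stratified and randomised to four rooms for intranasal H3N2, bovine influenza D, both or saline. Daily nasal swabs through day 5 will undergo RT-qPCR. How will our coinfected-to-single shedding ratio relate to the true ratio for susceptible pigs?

Challenge comparisons of this kind assume that the pigs have no effective immunity to the inoculated viruses. The sows' vaccine contains H3N2 antigen and was given in time to enrich colostrum, so the piglets probably did acquire relevant antibodies. If enough remained, they could suppress H3N2 shedding and compress or otherwise alter the effect of coinfection. Randomisation would balance that immunity across groups without making the pigs susceptible.

The pigs' age largely answers this concern. With a maternal antibody half-life of roughly two weeks, 116–120 days allows about eight halvings, or a decline of a few hundredfold. An illustrative starting haemagglutination-inhibition titre of 640–1,280 would now be about 5 or less. Materially restricting a deliberate intranasal challenge would require unusually high starting titres or slow decay in a good share of the animals, together with a reasonable antigenic match. The vaccine also provides no influenza D antibodies.

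Unnoticed infection earlier in life would matter more, since active immunity does not fade on that schedule. It would, however, require virus to have reached the group, and nothing in the description of these biosecure pigs suggests that. Baseline sera for both viruses and a nasal swab before inoculation would provide inexpensive confirmation.

RT-qPCR counts genomes, including residual inoculum, so the earliest swabs may not wholly reflect replication. That contribution should quickly become small beside productive H3N2 shedding, and is unlikely to move a cumulative ratio much.

The measured coinfected-to-single ratio should therefore approximate the true ratio for susceptible pigs, with no expected material bias from maternal vaccination and no correction needed. It will describe H3N2 RNA shedding over the first five days under this dosing schedule, and will not establish total shedding duration or infectious output. With about six pigs per group and one room per treatment, imprecision is a greater limitation than lingering immunity.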